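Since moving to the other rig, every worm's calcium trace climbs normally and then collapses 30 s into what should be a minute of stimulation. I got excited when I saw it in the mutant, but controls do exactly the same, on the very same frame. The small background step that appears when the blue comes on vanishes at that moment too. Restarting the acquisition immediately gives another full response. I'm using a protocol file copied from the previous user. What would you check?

Your blue light is almost certainly switching off at 30 s, most likely because of a setting in the copied protocol. The background step is the blue light showing up in your image, so its disappearance means the stimulus has gone. Adaptation or bleaching would not strike every worm on the same frame.

To confirm it, run the protocol without a worm and watch the blue spot on a piece of paper, or use a power meter at the stage. Then work through three possibilities.

Start with a copy of the protocol, and look for a 30 s duration, or a pulse count and frequency that multiply to 30 s. Stimulus length is often set separately from acquisition length. It may also be specified in frames, so 600 frames would last a minute at 10 frames per second but only 30 s at 20. Halving the frame rate is a quick test, because a frame-based cutoff will move to 60 s.

If the file looks right, check any pulse generator or microcontroller between the computer and the LED, since it may hold its own program. Watch the trigger line with an oscilloscope, or a multimeter for steady illumination. If the signal drops at 30 s, the fault is upstream of the LED driver.

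If the trigger stays on while the light goes out, look for a maximum on-time in the driver or shutter controller, and check whether it protects the LED before raising it. Overheating is unlikely given the exact timing and instant recovery. As a stopgap, run the LED manually and use the background step to mark onset.

Once you get a full minute, save the protocol under your own name and measure the power at the sample, as that may also differ between rigs. Keep the existing recordings, because the first 30 s are usable for comparing mutants with controls on this rig, and the collapse gives you the decay after light-off.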